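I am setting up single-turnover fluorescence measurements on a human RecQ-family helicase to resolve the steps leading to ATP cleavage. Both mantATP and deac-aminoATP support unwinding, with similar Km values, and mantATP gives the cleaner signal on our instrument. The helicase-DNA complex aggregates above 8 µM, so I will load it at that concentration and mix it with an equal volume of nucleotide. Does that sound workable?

Your 8 µM in the syringe becomes only 4 µM in the cell, which may be too little to hold the labeled diphosphate. The bound fraction is approximately [E]/([E] + Kd), so even a Kd of 4 µM loses half the product. The resulting fall in fluorescence can wipe out a modest conformational rise, however clean the signal is.

Before choosing, measure both diphosphates against helicase saturated with DNA. The slope of observed rate versus concentration gives kon, an unlabeled ADP chase gives a reliable koff, and koff/kon gives Kd. Similar Km values do not imply similar product affinities. Prefer the tighter product, ideally around 0.5 µM or below, provided its triphosphate binds several times faster than the next step. Keep final nucleotide at or below 0.8 µM.

Next, compare any slow phase with quench-flow cleavage. Equal rates cannot establish order, because a limiting rearrangement sets the pace of cleavage. Look for the phase with similarly labeled ATPγS, checking that it remains essentially uncleaved. Persistence supports an earlier rearrangement. Should neither product stay bound, fit release explicitly and do not rule out an unseen step.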